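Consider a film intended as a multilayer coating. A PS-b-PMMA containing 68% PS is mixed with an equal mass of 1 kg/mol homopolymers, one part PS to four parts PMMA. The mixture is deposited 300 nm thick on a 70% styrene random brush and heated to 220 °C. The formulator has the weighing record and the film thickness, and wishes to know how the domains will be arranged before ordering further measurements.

Predict orientation in such a blend by asking which arrangement gives its short homopolymers access to the substrate. Here the answer is mostly vertical lamellae, potentially spanning the entire film.

Total PS is 0.5 × 0.68 + 0.5 × 0.20 = 0.44, which points to lamellae. A loading of one half generally orders well, although PMMA-rich additions bring it close to disorder.

Neat lamellae need a brush with 55–60% styrene to stand, so the familiar rule predicts flat layers. Very short chains, however, probably accumulate at the substrate because their ends favor a wall. A flat PS layer would shut out PMMA homopolymer making up 40% of this film, whereas vertical lamellae admit both additives. Cylinder-forming blends exclude less PMMA by lying down, and on this brush they tend to do so.

Verify by GISAXS, seeking in-plane peaks at integer multiples of the primary position without a ring. Add a cross section, because horizontal regions can hide behind the beamstop. Support for this guidance is limited, so test other brushes, longer additives and strongly confined films directly.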